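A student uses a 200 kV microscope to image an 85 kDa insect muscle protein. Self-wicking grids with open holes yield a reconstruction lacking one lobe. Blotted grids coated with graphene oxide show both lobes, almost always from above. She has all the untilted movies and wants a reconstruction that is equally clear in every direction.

Remove the dominant one-lobed classes from the entire open-hole stack, then repeatedly reclassify the remainder in 2D with more classes.

**Why revisit these particles?** The majority can mask intact molecules showing other views, which 3D classification may separate poorly.

**What should she merge with the graphene oxide particles?** She should add detailed two-lobed classes, however small, provided they supply missing directions. She must check, because support comes from a single protein.

**What if none do?** She should then try a short 30–35° tilted collection, which loses signal but sometimes improves small-protein maps.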